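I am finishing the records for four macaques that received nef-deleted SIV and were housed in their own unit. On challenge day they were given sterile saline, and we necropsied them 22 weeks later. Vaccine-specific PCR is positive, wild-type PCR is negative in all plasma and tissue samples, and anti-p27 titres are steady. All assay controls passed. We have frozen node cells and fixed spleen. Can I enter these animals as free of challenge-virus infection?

Yes, you can. Negative PCR becomes doubtful when an animal was exposed to wild-type virus and could have suppressed or cleared it before sampling. In that setting, Nef-specific T cells or wild-type Nef staining may reveal an infection that PCR missed.

Your four received saline, so they had no challenge virus to control. The exposure records and routine PCR answer your question without further assays. Enter them as vaccinated, mock-challenged and negative for wild-type virus, and list the samples tested and the detection limits as you normally would.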